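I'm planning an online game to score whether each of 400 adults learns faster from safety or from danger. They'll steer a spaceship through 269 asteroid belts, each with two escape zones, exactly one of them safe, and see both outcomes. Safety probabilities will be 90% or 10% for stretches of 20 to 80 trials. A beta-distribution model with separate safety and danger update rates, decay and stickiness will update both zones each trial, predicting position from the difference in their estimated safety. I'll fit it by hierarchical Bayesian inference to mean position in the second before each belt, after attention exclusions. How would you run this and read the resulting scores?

The two rates can be separated only if they predict different steering. With exactly one safe zone, every trial gives one zone a safety update and the other a danger update, both pushing the ship the same way. With symmetric starting beliefs, swapping the rates turns each zone's estimated safety into one minus the other's, leaving their difference unchanged. Faster safety learners and faster danger learners therefore produce identical predicted positions, and hierarchical fitting cannot break that tie.

As designed, the scores cannot tell you who is which. Generate the zones' outcomes independently, including trials where both or neither are safe, and confirm that you can recover simulated asymmetries before recruiting.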